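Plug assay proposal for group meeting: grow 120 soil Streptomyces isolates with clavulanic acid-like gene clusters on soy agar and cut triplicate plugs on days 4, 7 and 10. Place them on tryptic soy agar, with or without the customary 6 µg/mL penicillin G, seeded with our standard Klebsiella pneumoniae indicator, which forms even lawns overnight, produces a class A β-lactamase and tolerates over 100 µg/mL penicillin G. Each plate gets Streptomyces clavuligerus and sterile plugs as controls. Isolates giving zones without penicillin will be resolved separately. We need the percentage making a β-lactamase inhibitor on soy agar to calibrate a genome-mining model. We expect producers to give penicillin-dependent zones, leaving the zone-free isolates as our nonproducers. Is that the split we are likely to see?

That split depends on a producer reliably giving a zone, so it helps to follow what happens around a plug. The soy agar brings nutrients with it, but your sterile plugs cover effects of the medium. The isolate may release antibiotics, which your penicillin-free plates will catch. Clavulanate is unstable and production can be brief, but three sampling days give reasonable coverage. Silent clusters are also fine, since you are asking about production on soy agar.

Next, the inhibitor reaches the Klebsiella and disables its β-lactamase. A zone forms only if 6 µg/mL penicillin G can then stop growth. Your indicator supplies the target enzyme, but it also has an outer membrane and efflux pumps, which protect it well against this particular penicillin. Enteric bacteria with little β-lactamase activity often still tolerate tens of µg/mL. Growth above 100 µg/mL tells you the strain is resistant, but not how much resistance remains once the enzyme is blocked. The customary dose can work with a sufficiently sensitive strain, yet nothing you describe establishes that yours is one. If it still needed, say, 20 µg/mL, even complete inhibition would leave an intact lawn.

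Would the S. clavuligerus plugs warn you? A missing zone would, although only after you had committed the screen. A visible zone could mislead, because this species also makes antibiotics such as cephamycin C that can clear the lawn without penicillin. Even a larger zone with penicillin around such a capable producer would not show that modest producers are detectable. Triplicates would simply repeat the same miss.

So there is a real risk that your zone-free group will contain producers, lowering the percentage and giving your model false negative labels.

Before screening, test a dilution series of pure clavulanate against your indicator on tryptic soy agar containing 0, 6, 12, 25, 50 and 100 µg/mL penicillin G. Choose the concentration that keeps an even lawn while giving clear, penicillin-dependent zones with the least clavulanate. Then run the 120 isolates at that concentration with a low-dose clavulanate disc on each plate, and score zone-free isolates as making no inhibitor detectable at that limit.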